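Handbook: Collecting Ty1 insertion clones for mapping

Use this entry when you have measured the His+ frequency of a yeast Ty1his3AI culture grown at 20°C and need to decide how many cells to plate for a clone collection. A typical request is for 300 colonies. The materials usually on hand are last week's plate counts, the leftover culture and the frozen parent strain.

The usual approach is to revive the leftovers overnight at 30°C and plate 300 divided by the old frequency. This can leave you well short, because the His+ fraction drops with each doubling of regrowth.

1. Start fresh 20°C cultures at 5,000 cells/mL and harvest in mid-exponential phase, near 10⁷ cells/mL. Waiting until early stationary phase can cut apparent rates about sixfold.
2. Match doublings between the counting run and the collection run, and plate both without outgrowth. This makes 300/frequency a reasonable cell number. Obtain more cells by increasing volume.
3. If you must regrow leftovers, first measure frequency before (f0) and after (f1) a practice regrowth, because losses may vary by strain. Calculate g = log2(final/initial colony-forming units), since many stationary cells never divide again.
4. Calculate retention per doubling as w = (f1/f0)^(1/g). For a similar regrowth of G doublings, plate 300/(f0 × w^G) cells to allow for the loss.
5. Without that calibration, plate one, three and ten times the original estimate. These are only practical brackets, so record the yield for next time.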